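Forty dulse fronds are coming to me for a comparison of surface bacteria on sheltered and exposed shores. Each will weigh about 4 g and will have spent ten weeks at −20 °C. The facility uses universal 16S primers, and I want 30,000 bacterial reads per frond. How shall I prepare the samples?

What I need to collect is stuck to something that can give the same kind of signal. Pulling such layers apart mechanically usually takes some of the lower one too. Here that means dulse chloroplasts, probably released wherever a swab breaks cells, and every read they take leaves me less able to detect uncommon bacteria.

Freezing does not rule out washing, which can yield fewer chloroplast reads. Plain buffer detaches little, so I will add 1% BFR Peroxyvir, a detergent–enzyme cleaner, to sterile phosphate-buffered saline and shake trimmed pieces for two hours at 25 °C. Debris comes out at 300 × g for 15 minutes, and bacteria come out of the supernatant at 10,000 × g for 10 minutes. I will pilot GeneJET, avoiding the extra chloroplast carryover that bead kits can bring, and check for inhibition. Red algae may still give 40% chloroplast reads, so I will provisionally request 50,000 reads each.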